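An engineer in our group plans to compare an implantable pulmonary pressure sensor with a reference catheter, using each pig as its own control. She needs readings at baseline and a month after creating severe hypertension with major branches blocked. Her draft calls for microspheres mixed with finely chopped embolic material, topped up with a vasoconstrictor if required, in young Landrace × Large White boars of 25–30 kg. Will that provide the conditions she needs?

The draft risks testing the sensor over too narrow a range. Microspheres with short, 1.5 cm bits of silk seem to leave major branches open and lift pressure only modestly, although the evidence for that is tentative. A vasoconstrictor would not supply the missing obstruction.

Long silk needs no such supplement. Four weeks after embolization, these boars still have plugged large arteries and a mean pulmonary pressure of approximately 50 mmHg.

She should schedule three catheterizations seven days apart, targeting the left lung, the right lung apart from its cranial lobe, and the left once more. At each, with the pig ventilated on air and normocapnic, she should inject size 0 silk through the pulmonary sheath, one 15 cm strand per saline flush, anticipating 15–30 strands. The reference catheter should govern stopping, at mean pressures above 40, 45 and 50 mmHg on successive occasions. Complete occlusion on angiography, weakening cardiac output or a systemic mean under 60 mmHg means stopping straight away.

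I would approve the study with that induction and enough extra animals to cover losing about a quarter.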